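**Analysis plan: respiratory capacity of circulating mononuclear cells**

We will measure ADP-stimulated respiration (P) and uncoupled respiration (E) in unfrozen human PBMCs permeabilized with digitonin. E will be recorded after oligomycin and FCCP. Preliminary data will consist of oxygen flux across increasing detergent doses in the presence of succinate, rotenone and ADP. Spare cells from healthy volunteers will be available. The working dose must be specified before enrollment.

The preliminary curve comes from accumulating digitonin in one chamber, where flux climbs and then declines. It contains no reading of E. Limited evidence indicates that its peak dose is too high and depresses E below P, so the curve will only define candidates.

**Comparison.** A healthy sample will be divided between a candidate and a lower dose, starting within 3–6 µg/million cells. We will use MiR05, 5 million cells/mL and the same prompt handling as in the study. After about 15 minutes with digitonin, pyruvate and malate, we will add ADP, glutamate and succinate for P. Oligomycin (1 µg/mL) and titrated FCCP will give E.

**Interpretation.** Equality is our working assumption for healthy cells. E/P or P/E below 0.8 will prompt retesting at neighboring doses, although a difference may be real. Absolute rates will also be compared, since a large excess lowers both. If E remains well below P throughout, we will try at most 50 nM oligomycin, check for FCCP overshoot and recheck the doses.

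**Selection.** We will adopt the dose with the smallest gap among those that keep both rates high.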